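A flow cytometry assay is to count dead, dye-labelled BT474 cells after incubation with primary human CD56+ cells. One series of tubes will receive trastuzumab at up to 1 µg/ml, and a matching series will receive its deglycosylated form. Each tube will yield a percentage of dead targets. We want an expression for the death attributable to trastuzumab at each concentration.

Targets die spontaneously, through natural killing, or through antibody-driven killing. Call the first two together B. At concentration c, let intact antibody add A(c) and deglycosylated antibody add G(c). The tubes then read:

P(c) = B + A(c)

D(c) = B + G(c)

Their difference is A(c) − G(c), which equals the desired quantity only when G(c) is zero. With these cells, deglycosylated trastuzumab can trigger substantial killing near 1 µg/ml, making the difference too small. This is known for one preparation, so yours needs checking. Counting deaths by cytometry does nothing to remove G.

Tubes containing effectors and targets without antibody measure B directly. For each donor, therefore, calculate:

A(c) = P(c) − B

G(c) = D(c) − B

Estimate both across the full range in about three donors, adding antibody-treated targets alone to check that any excess death requires effectors. A G beyond replicate scatter reveals activity without identifying its cause. Report P(c) − B, and call the deglycosylated series negative only where it matches B in every donor while the parent kills.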